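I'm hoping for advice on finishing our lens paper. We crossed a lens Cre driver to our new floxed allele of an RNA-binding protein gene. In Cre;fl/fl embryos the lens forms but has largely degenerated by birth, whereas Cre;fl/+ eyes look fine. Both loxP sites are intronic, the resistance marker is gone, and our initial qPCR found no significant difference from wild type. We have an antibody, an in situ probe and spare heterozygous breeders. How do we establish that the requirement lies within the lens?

Eyes like these can arise by two routes. Cre may remove a working gene from the lens, or the insertions may already have crippled both copies in every cell. Disturbed intronic elements can leave almost no protein even after marker removal, with RNA still amplifying normally. How often this happens is unclear, so test your own line.

1. Mate heterozygotes lacking Cre. Expect 25% homozygotes, and genotype embryos if weanlings fall short.
2. Give priority to scoring lenses from stage-matched wild-type, Cre;fl/+, Cre-negative fl/fl and Cre;fl/fl embryos.
3. Before degeneration begins, apply your probe and antibody to neighboring sections, having excluded cross-reaction with paralogs. Transcript without protein in Cre-negative homozygotes implicates the allele. Transcript loss with Cre only confirms recombination.
4. Inspect their other organs for any known null defects.

If Cre-negative homozygotes keep both protein and lenses, make your claim, supported by a lineage reporter. If their lenses are somewhat damaged, claim only the worsening with Cre and disclose the impaired background. If they degenerate equally, describe a constitutive hypomorph, and locate the requirement through lens-specific rescue or a redesigned allele.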